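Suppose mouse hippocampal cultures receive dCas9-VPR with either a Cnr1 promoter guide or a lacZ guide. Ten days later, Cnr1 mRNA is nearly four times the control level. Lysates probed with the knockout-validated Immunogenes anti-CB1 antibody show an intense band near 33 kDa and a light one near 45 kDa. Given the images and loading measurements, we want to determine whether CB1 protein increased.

Let the loading-normalized control signals be U for the upper band and L for the lower. Activation multiplies them by F and G. A knockout sends both signals to zero whatever F and G are, so it cannot establish that they are equal.

With f = U/(U + L), the summed signal changes by

R = (FU + GL)/(U + L) = fF + (1 − f)G.

For this antibody, expect F of roughly 2–5 and G near 1, giving

R ≈ 1 + f(F − 1).

If f = 0.1 and F = 4, then R is only 1.3, and the intense band alone gives about 1. Both readings obscure a fourfold response.

It follows that we should estimate F directly. Designate ~45 kDa as the primary readout before measuring. Find each band's linear range by diluting lysate, since saturation also pushes the apparent G toward 1. Divide each band's normalized signal by its own control mean, and report both by apparent mass.

The algebra is general, but reports of which band responds are mixed across labs. Measure G yourself, and corroborate the increase with another antibody.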